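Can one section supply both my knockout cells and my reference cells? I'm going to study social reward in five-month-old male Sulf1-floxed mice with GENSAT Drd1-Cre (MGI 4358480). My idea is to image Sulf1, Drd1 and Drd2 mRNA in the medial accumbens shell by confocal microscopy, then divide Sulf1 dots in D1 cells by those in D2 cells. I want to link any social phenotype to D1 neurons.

**Accepted answer:** Dots appear when probes bind transcripts, with some background added, so a low count only has meaning beside tissue with known normal and absent expression. Your D2 cells cannot supply the normal value. In adult males of this cross, most shell neurons of both classes fall below the Sulf1 scoring threshold. You would be dividing one depleted count by another, and might even conclude that the deletion had failed.

Use separate reference animals instead. Run three Cre-negative and three germline-null mice alongside three conditionals, probing the deleted exons and both receptors. Set the cutoff from the references, and optimize the staining if their counts overlap. With the slides coded, measure dots per cell and the share of positive cells, then compare each class with the same class in the references.

A D2 reduction would not tell you whether those cells had lost the gene or merely lowered its expression, and that question remains unresolved. You can still make your call. Treat the shell knockout as selective if D1 matches null and D2 matches normal, and make no D1-only claim about social reward if both are down.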